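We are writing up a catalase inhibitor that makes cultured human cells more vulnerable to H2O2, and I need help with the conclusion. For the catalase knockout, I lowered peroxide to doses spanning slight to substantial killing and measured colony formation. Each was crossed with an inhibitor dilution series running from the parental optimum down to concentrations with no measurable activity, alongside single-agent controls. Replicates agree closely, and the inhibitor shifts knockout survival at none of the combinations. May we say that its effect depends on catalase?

You may. I would hesitate if you had tested only the parental optimum, since a compound that also protects, as nitric oxide does in bacteria, can cancel a second sensitizing effect at high doses. Your dilution series already reaches down to inactive concentrations, and no sensitization emerges along the way.

Finish the usual analysis. Normalize each combination to its inhibitor-only control, plot the parental and knockout survival curves with confidence intervals, and state that you detected no catalase-independent sensitization under these conditions. No further titration is needed.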